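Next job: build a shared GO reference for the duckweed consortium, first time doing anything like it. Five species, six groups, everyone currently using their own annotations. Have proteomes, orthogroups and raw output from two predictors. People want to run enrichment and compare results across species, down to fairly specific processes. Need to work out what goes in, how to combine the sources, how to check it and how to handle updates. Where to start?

I'd start by putting all five proteomes through one pipeline, since otherwise annotation differences will look like biology. First I need the six groups to agree on genome versions, gene IDs and one GO release, and to send a few processes they know well as test cases. I'll use one representative protein per gene and run BUSCO to spot incomplete proteomes.

The core will be InterProScan terms plus experimentally supported Arabidopsis and rice annotations transferred through orthology. Predictor terms join the core where both tools agree above their own calibrated thresholds, and single-tool calls go in an extended set for exploration. I won't average raw scores, since the scales differ. Every row keeps its source, evidence code and score, and the groups' own annotations come in where they have traceable evidence. Then I'll replace obsolete terms and propagate over is_a and part_of.

Deleting everything below a term marked non-plant can remove real functions, such as epidermal cell fate specification. So I'll build an allowed list from experimentally supported terms across green plants, plant-only terms and all their ancestors, reviewing conflicts with taxon constraints individually. Predictions outside it get mapped to their most specific allowed ancestors and flagged as hypotheses, with the originals recorded. I'll check for valid terms left out, and test on held-out proteins whether the mapping helps, since that's unproven.

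For comparisons across species, I'll add an orthogroup layer, initially keeping terms supported in at least half the species present. Large families need splitting by gene tree, because specific functions often differ between paralogs. Gene-level annotations remain better for single-species work and lineage-specific genes.

To check it, I'll compare coverage and term depth across species, review 100 or so familiar genes by hand, and rerun a couple of well-understood experiments. Thresholds can be set on held-out, experimentally annotated plant proteins. Where specific terms prove unreliable, I'll fall back to their parents or curate that pathway. Apparent losses need a search against the genome, since duckweeds have real gene losses as well as missed gene models.

I'll ship GAF and GMT files with a shared enrichment script that uses each experiment's tested genes as background and terms with roughly 10 to 500 genes. People should compare effect sizes, since significance depends on power. Releases will be annual and frozen, with a DOI, a changelog and one named maintainer, and manual corrections will live in a separate file that survives rebuilds. Before scaling up, I'll pilot two species with one group.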